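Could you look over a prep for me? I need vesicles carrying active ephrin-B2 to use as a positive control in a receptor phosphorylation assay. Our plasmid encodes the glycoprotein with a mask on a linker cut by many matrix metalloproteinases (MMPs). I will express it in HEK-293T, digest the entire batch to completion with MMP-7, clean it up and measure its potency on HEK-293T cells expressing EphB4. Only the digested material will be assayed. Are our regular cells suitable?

Use your regular HEK-293T cells for both the prep and the assay. The choice of host matters when a protein with this sort of linker has to stay masked, since the cells' own MMPs can activate it almost fully. Labs see different results, so people who need an off-state measurement should check theirs against unmasked and 3C protease linker controls.

You are cutting the whole batch and have no masked baseline to protect. Any linker the cells cleave early is one you were about to cleave anyway. Knockout cells would gain you nothing, and marimastat would only be something to remove before your digest could work.

Harvest the vesicles and treat them with MMP-7 as planned. Run a western blot for ephrin-B2 to confirm that all of it has moved to the lower, cleaved position, and extend the digest if an upper band remains. Then clean up the vesicles, quantify the ligand and run your dose series against mock vesicles. Aliquot the batch and use it as your positive control.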